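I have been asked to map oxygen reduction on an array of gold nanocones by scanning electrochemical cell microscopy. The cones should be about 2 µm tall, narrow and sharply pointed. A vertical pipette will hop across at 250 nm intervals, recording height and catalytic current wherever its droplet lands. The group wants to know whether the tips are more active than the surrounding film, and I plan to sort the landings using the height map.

Everything depends on that map containing the cones. In vertical hopping ion conductance microscopy, bare porous silicon needles a few micrometres tall can drop out entirely at 200 nm pixels, where one would expect blurred spikes. Tilting the pipette and hop direction to about 33° above the surface reveals them. My instrument stops on droplet contact, so I can't assume it shares the problem, but I have good reason to check. Missed cones would leave me labelling their currents as film.

I'll take a spare patch with cone heights known from electron microscopy and scan it with my intended settings. Then I'll return it to the electron microscope and compare scanned cones with untouched neighbours. I need them recorded at full height and still undamaged.

If they fail, I'll try finer spacing and repeat the check. Tilting might help too, with hops above 2 µm/sin 33°, about 3.7 µm, although I'd have to test whether the droplet behaves at that angle.

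I'm booking the spare-patch check first, and I'll assign tip activities only with settings that pass.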